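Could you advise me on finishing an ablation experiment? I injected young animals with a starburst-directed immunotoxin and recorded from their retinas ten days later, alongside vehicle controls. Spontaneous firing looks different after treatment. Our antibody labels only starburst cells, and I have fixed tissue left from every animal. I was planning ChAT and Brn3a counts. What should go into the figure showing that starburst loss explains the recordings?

Add calretinin or calbindin on vertical sections, after checking that it labels horizontal cells in your controls. Living cells can be killed without staining for the target, so horizontal cells may fare as badly as starbursts despite reassuring Brn3a counts and intact-looking photoreceptors. How often this happens is unknown, so inspect every layer yourself.

At matched eccentricity, plot 1 − (treated density / control density) for each class, with animals as replicates. Verify unexpected deficits with another marker. If they are substantial, write that treatment altered firing and that the starbursts' role remains open.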